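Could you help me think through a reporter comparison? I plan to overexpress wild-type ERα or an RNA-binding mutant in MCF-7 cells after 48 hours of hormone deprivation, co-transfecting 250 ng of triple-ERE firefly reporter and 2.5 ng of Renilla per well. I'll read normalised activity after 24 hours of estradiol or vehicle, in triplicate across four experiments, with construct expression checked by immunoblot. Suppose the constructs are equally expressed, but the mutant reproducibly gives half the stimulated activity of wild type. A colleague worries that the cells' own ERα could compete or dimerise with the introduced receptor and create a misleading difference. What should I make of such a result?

I would conclude that the mutant is less effective at supporting estradiol-stimulated ERE transcription in these cells. Endogenous ERα is present in both groups, and your constructs are equally expressed, so a mutant that behaved like wild type would compete and dimerise in the same way and give the same signal. The endogenous receptor's contribution is more likely to narrow the gap than to create it. If the mutant displaces that receptor or forms less active dimers with it, the loss still reflects a real functional difference caused by the mutation. Report roughly 50% of wild-type stimulated activity in MCF-7 cells, alongside the vehicle values and the variation across your four experiments.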